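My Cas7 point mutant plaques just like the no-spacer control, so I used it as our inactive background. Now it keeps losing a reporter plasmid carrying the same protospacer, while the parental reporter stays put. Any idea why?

Your Cas7 mutant is probably weakened rather than dead. Partial interference can act against a plasmid without changing plaque counts, probably because the repeated infection cycles that build a plaque mask weak defence. Your reporter is also exposed for many generations, so a little residual activity can clear it. The stable parental reporter fits that, although it doesn't yet prove the loss depends on CRISPR.

There are two other possibilities worth testing. The mutant complex may still bind without triggering degradation, and interfere with replication or marker expression if the protospacer lies near those elements. Alternatively, the insert itself may make the plasmid costly or unstable. If Cas1 and Cas2 are present in a type I system, weak binding could also prime acquisition of new spacers against the reporter, amplifying the loss.

The quickest test is to electroporate about 10 ng each of both reporters and a seed escape version into the Cas7 mutant, the no-spacer control and, ideally, the Cas7 mutant with its nuclease inactivated (Cas3, if this is type I). Use three independent batches, induced before you make them competent, and include wild type as a positive control. Any reproducible, target-specific drop in colonies relative to the no-spacer strain counts as activity, even if far smaller than in wild type. To catch slower loss, passage three colonies of each at 1:1,000 daily for two or three days without reporter selection, keeping selection for any Cas plasmids. Plate with and without the reporter antibiotic, so that you measure actual loss rather than silencing.

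If the target plasmid is also lost from the no-spacer strain, the insert is responsible, so resequence the plasmid and reclone. If loss needs both spacer and nuclease, you have residual interference. If it needs the spacer but not the nuclease, binding is enough, and moving the protospacer away from the origin and marker should help. PCR across the leader end of the array will reveal priming as a larger band. Resequence cas7 from the working culture too, to exclude reversion or a mixed stock.

For an inactive background, I'd switch to a non-targeting spacer or a full cas7 deletion, confirm it with the plasmid test, and revisit any results that assumed the point mutant was null. Keep it, though, because a weakened mutant is a useful control for assay sensitivity.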